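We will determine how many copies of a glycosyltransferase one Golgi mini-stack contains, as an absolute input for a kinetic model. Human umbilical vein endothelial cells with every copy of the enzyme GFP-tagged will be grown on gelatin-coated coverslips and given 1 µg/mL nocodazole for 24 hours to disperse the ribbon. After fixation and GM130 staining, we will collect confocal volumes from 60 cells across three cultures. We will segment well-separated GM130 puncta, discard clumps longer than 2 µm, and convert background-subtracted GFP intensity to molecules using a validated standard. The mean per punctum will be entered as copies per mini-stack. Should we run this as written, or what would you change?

Your measurement has two parts, which are counting the molecules in a spot and knowing what that spot is. The first looks sound. Every copy of the enzyme is tagged, so there is no hidden untagged pool, and a validated standard should account for GFP that is dark or dimmed by fixation. Background subtraction handles most diffuse signal from the endoplasmic reticulum. GM130 marks the cis side, but at confocal resolution its image largely overlaps the rest of the stack.

Now ask what else could look like one bright, well-separated punctum. A mini-stack is roughly half a micrometer to a micrometer across, while a confocal microscope blurs detail over about a quarter of a micrometer sideways and considerably more in depth. Two stacks lying against each other could therefore appear as one object and pass comfortably under your 2 µm limit. Nocodazole disperses the ribbon, but it does not guarantee that every fragment is a single stack. Being well separated tells you only that a punctum is far from other puncta.

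This matters because the error runs in one direction. If half the puncta held two stacks, your mean would be 50% too high, and sampling 60 cells would simply make that wrong number precise. A brightness histogram would not reliably warn you either. Stacks vary in size, and if pairs were common, the main peak could itself represent pairs. The model would inherit the whole error, since it uses an absolute count.

The long drug treatment could also shift enzyme levels, but redistribution needs hours to settle, and some such treatment is the price of isolating stacks. It defines the condition your number describes, whereas miscounting stacks would make the number wrong even for that condition.

Add one calibration before entering the value. In a subset of the same cells, use correlative volume electron microscopy to count the stacks inside puncta that pass your filter, then divide mean copies per punctum by mean stacks per punctum. Multiple stacks per spot are a real risk, though I cannot say how common they will be. Until that is measured, report copies per GM130 punctum in nocodazole-treated cells.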